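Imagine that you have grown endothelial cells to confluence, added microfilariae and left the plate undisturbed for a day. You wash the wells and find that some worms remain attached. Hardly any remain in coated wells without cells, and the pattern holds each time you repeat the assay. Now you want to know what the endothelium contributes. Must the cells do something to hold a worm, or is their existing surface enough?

Most of you would fix the cells and see whether binding disappears. Unfortunately, aldehydes can increase adherence tenfold or more, whereas unfixed cells treated with azide tend to bind about as many worms as live ones. Fixation appears to create a different surface. Cross-linking or unmasking of sites might explain this, but neither is proven, and lighter fixation and quenching are not established remedies.

So make your inactive monolayer without fixative. Give confluent cells sodium azide for two hours at 37°C, then wash five times with warm phosphate-buffered saline. Titrate to the lowest dose that inactivates them while preserving confluence, remembering that blocking respiration usually takes millimolar levels.

Next, measure metabolic activity and coverage after washing and again at 24 hours. Azide inhibition can reverse, and recovered cells would fool you into thinking that activity is unnecessary. Check that the worms move normally, too, in case azide has carried over.

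Run live, azide-treated and coated cell-free wells together, and make sure that cell-free counts stay low. Match the serum, since complement C3 promotes attachment. Add fixed wells only as a separate test of surface modification, piloting the inoculum so that live counts exceed background while fixed wells stay countable with many worms unbound.

For each independent experiment, calculate d = ln(azide count/live count). Exponentiate mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom. Size the study for this comparison, and claim equivalence only if the 90% interval lies within a margin chosen beforehand.

Equivalence means that ongoing metabolism is unnecessary. A decrease, with cells and worms intact, suggests that activity matters. An increase only in fixed wells points to fixation chemistry.

The evidence is thin, resting on Brugia malayi and umbilical vein cells, and other laboratories' results are mixed. Compare both treatments in your own system.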